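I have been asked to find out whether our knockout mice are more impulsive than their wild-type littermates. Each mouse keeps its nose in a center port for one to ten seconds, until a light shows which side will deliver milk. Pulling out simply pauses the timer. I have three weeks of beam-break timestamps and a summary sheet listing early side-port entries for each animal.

The sheet won't be enough, because it misses mice that pull out and return before the light without visiting a side. These cancelled responses cost little effort, are usually several times more common, and can expose differences that side entries miss. I'll recover them from the center-port timestamps, setting cutoffs for flicker and disengagement blind to genotype. Then I'll divide each mouse's cancelled and completed responses by its trial count and compare genotypes on both as main outcomes. Long holds get their own analysis, since easy trials could dilute an effect.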